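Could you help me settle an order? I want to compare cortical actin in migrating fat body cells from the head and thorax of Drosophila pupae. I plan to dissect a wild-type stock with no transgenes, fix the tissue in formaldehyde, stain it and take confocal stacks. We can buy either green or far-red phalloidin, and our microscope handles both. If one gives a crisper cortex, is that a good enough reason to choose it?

Your images will come from dye binding to filaments that were assembled in the living pupa and then fixed in place. The cells will have finished moving before they meet the probe.

Choosing by appearance becomes a problem when an actin reporter is expressed in living cells. In pupal fat body, GMA-GFP and Utrophin-GFP can change migration speed while labelling well, and Utrophin-GFP can also produce a dense, unusually stable meshwork. Your stock expresses no reporter, so neither effect can arise. Phalloidin on reporter-free tissue is the right approach for fixed images.

Here is what I would do:

1. Stain spare fixed tissue with each conjugate, if you can borrow a little.
2. Compare cortical signal with background, including an unstained sample to judge autofluorescence.
3. Use one conjugate for both regions, keeping fixation, staining and microscope settings the same.
4. Summarize your measurements by region within each pupa.

You need no extra crosses or speed controls. Order whichever conjugate shows the cortex more clearly.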